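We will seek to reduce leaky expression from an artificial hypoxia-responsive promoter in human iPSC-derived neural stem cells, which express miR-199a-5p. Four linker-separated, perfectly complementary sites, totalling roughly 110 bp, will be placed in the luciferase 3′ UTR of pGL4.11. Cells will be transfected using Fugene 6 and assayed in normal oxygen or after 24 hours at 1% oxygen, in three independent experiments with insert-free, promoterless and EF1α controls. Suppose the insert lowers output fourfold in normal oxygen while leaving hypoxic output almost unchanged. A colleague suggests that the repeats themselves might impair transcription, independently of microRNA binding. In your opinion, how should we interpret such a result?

Let's put the two ratios side by side. With the insert, we retain a quarter of the output in normal oxygen and nearly all of it in hypoxia. If the repeats simply obstructed transcription, we would expect a similar fractional penalty in both conditions, because polymerase crosses the same sequence. To explain our result, the obstruction would have to remove three quarters of the output and then vanish at 1% oxygen. That is a lot to ask of about 110 bp containing four linker-separated sites downstream of the coding sequence, so our colleague's explanation is unlikely.

MicroRNA action fits more naturally. These cells express miR-199a-5p, and perfectly complementary sites allow Argonaute 2 to cleave the transcript. This microRNA is known to fall during hypoxia in some cell types, which would release the reporter when we want it expressed.

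We should ask whether that release has another cause, though. Strong promoter induction could produce enough transcript to outrun a limited silencing capacity, even with unchanged microRNA levels. That is plausible in a transient transfection, but it changes only our explanation of the release, and the reduction in leak remains real.

We should interpret the result as successful suppression of basal expression, most likely through miR-199a-5p, giving roughly fourfold better hypoxic inducibility with little loss of induced output. A same-length insert with mutated sites, or a miR-199a-5p inhibitor, should restore the normoxic signal and would confirm the attribution. We would need to measure the microRNA before claiming that hypoxia lowers it in these cells.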